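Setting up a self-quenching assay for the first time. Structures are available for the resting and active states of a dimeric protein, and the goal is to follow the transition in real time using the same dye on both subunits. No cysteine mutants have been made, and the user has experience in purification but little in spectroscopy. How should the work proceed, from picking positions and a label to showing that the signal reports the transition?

Start with tetramethylrhodamine-5-maleimide and one cysteine per subunit. Strong quenching needs the dyes to touch, so choose four to six exposed, nonconserved positions whose beta carbons lie roughly 8 to 15 Å from their counterparts in one state and over 25 Å in the other. Avoid nearby tryptophans, replace exposed native cysteines, and check that this background stays active and resists labeling.

Reduce the protein, remove the reductant, and label 20 to 50 µM subunits with a fivefold dye excess at pH 7.0 to 7.5 for two hours in the dark. Quench with DTT and gel filter. Aim for over 90% labeling, since lone dyes stay bright. Check by mass spectrometry, because stacking distorts absorbance estimates.

Compare both states at about 100 nM, provided the dimer holds together, exciting at 545 nm and reading at 580 nm. Keep active mutants that change at least twofold in either direction. The darker state should absorb more at 520 nm relative to 555 nm. Assign the direction from known states, since a rigid site may hold these short-linked dyes close yet hinder stacking. To check proximity, look for lower anisotropy than in sparsely labeled dimers at an unchanged lifetime, a sign of energy transfer between nearby dyes.

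To validate, show that the signal reverses, tracks activity across an activator titration, and disappears in a mutant unable to switch. Sparsely labeled dimers should barely respond. Then record time courses alongside a buffer-only addition, using stopped flow if the change takes only seconds. If no site works, try a longer dye linker, then FRET.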